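Read hastily, images of virus-infected bacteria might suggest that mutants without matrix make perfectly good biofilm. The dark masses are actually clumps, which can form after cells burst, and the analysis cannot tell them from the structure it was written to measure.

Pollen scoring has a related weakness. Stained blobs, probably leaked cytoplasm, pass as extra viable grains in some genotypes, however many images are taken. Each program finds real objects and gives them the wrong name because their outlines qualify.

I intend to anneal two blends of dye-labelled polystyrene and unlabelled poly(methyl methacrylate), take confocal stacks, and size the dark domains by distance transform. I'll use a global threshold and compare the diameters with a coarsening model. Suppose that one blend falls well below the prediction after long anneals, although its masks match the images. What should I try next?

My transform also names things by their edges, treating all polystyrene as domain wall. Small polystyrene droplets inside dark domains would correspond to the clumps and blobs, though they would bias me downward. I could end up inventing a mechanism for slow coarsening in that blend. Since the masks are faithful, a better classifier would gain nothing.

For these polymers it's just a hypothesis, so I'll first search the dark domains for inclusions. Unlike the clumps, they would be made of the right substance, so enclosure must identify them. I'll merge completely surrounded 3D islands into the dark phase in both blends and remeasure. If they are responsible, the shortfall should close, and manual widths ignoring droplets should agree.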